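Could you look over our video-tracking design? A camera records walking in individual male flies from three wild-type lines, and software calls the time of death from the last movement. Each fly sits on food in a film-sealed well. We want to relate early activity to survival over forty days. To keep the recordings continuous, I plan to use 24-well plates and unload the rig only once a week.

Pause the camera every 2–3 days and move all lines to fresh plates, keeping each fly's well position. Water condenses in sealed wells of moist food, and the droplets appear to kill some strains more readily than others. Your software would score those accidents as natural deaths. Use 96-well plates, since bigger wells won't buy you a week and may worsen late survival.

The role of water is not firmly established, so inspect the footage for stuck flies, and check whether mortality repeatedly builds before each reload and eases afterwards.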